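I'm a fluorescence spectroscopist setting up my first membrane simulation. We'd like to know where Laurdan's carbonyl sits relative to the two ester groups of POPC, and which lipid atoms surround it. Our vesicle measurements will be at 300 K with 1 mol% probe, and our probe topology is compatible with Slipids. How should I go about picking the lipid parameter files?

You will be using part of the lipid as a ruler, so judge the files by that part. Releases tend to be known for whatever they improved, yet correcting one portion of a connected structure can bend an adjacent portion out of shape.

With Slipids, the attractive choice is the 2020 update, which has better headgroup and glycerol order. Your ruler begins just below that corrected portion. Its two marks should, by structural arguments, be staggered, with sn-1 deeper. Collapse them, and you might wrongly describe Laurdan as sitting evenly between equivalent esters.

In POPC the update does collapse them, probably because of that correction. Its sn-1 order error is roughly four times the original's, and its sn-1 C2 and C3 hydrogens split when they shouldn't. The usual beginner's check, area per lipid, can't tell the versions apart.

Start from the original, then, and since this rests on little evidence, run both without probe under matching settings. Compare each chain's order parameters with NMR, keeping the hydrogens separate so that differences over 0.02 show up. Plot the two ester density profiles, and see that sn-1 is deeper by more than the block-averaged error. Add Laurdan to the version that passes. If that is the original, treat detailed glycerol contacts as uncertain, and repeat with the update before claiming that the probe favors either chain.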